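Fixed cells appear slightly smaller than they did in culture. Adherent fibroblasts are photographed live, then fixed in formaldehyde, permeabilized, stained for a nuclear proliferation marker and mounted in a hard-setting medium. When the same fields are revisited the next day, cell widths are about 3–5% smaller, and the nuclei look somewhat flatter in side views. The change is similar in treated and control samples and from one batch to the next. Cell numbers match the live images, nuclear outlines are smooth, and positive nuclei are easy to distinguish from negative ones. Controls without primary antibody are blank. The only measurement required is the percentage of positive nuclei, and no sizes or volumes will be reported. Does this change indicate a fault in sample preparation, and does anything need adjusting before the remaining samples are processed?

No, this doesn't indicate a fault, and nothing needs adjusting. A 3 to 5% reduction in width is ordinary for cells that have been fixed, permeabilized and mounted. Processing causes slight shrinkage, and hard-setting medium loses water as it cures, compressing the sample mostly in height. That accounts for the flatter nuclei the next day. Refractive index differences between culture medium and mountant can also alter apparent depth in side views.

What matters for percentage positivity is whether you retain the cells and can classify their nuclei correctly, and your observations support both. Matching cell numbers argue against selective loss, smooth outlines suggest good preservation, and positives are clearly separated from negatives, with blank controls lacking primary. The change is also similar across groups and batches, so there is no reason to expect it to bias the comparison. A slightly flatter positive nucleus still counts as one positive nucleus.

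Process the remaining samples the same way, keeping fixation time, staining conditions and curing time consistent. Use the same acquisition settings and positivity rule for treated and control samples, and choose fields in the nuclear counterstain channel so the marker doesn't influence your selection. Several hundred nuclei across multiple fields per sample is a reasonable target, with independent cultures serving as your replicates.

If a later project needs nuclear heights or volumes, use a non-setting mountant with a spacer, or measure live cells. For this one, the samples you have already prepared are fine to include.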